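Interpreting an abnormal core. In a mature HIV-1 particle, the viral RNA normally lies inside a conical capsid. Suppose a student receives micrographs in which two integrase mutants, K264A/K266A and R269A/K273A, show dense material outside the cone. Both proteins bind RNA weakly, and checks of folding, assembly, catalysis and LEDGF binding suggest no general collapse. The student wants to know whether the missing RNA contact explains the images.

Those checks overlook INI1/SMARCB1, a host protein that needs the same integrase residues. Both mutants impair INI1 and RNA binding similarly. Therefore, assay the C-terminal domain against TAR RNA and INI1 183–304 in parallel, below saturation and at about 100 mM NaCl. Express each result as (mutant − background)/(wild type − background). A mutant is RNA-selective only when RNA binding falls and INI1 binding stays near normal. When both fall, the images implicate the shared surface, but cannot identify which partner drives maturation.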